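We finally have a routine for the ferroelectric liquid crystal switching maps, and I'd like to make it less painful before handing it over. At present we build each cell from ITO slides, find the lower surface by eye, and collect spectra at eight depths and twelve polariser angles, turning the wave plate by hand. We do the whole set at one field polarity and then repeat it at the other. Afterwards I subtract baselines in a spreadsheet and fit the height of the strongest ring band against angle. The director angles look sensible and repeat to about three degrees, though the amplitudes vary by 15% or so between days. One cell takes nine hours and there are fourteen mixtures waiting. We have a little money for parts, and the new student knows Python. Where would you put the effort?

Put the money into a motorised rotation mount for the wave plate, and have the student script it with the spectrometer, field polarity and, if motorised, the focus. Measure both polarities at each position, allowing for settling, so that drift affects them equally and the cell spends less time under one bias.

Next, refit your existing data using six angles over 180° of polarisation and four or five depths. If the directors hold within three degrees, you've cut acquisition to about a third. Automate the baselines and fitting, and locate the surface from the laser reflection.

I wouldn't chase the 15%, since overall intensity doesn't affect the director angle. If you need amplitudes, normalise to a band of the mixture that stays constant with polariser angle, if it has one. Switching can change the refractive index and hence the signal differently at each depth, which a daily reference won't correct. Build cells in batches, and validate the new routine on one old mixture before starting the fourteen.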